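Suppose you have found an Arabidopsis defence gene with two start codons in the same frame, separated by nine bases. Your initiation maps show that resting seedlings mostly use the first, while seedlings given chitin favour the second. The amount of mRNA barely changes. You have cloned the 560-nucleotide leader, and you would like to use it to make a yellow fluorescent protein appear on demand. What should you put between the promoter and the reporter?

Most people would begin the reporter at the second start and knock the first out of frame. That makes the first a decoy, but a decoy only diverts the ribosomes it catches. The others scan onward, and your untreated seedlings glow.

What matters most is to pair the frameshift with both a strong context and a spacer, since either alone can leave background. You may fear that a stronger decoy will lock the switch off, but elicited ribosomes can still bypass it.

First, keep the entire leader, because the portion nearest the starts may not switch by itself. Second, put a strong Kozak context immediately before the first start. For plants, that means adenine-rich, with a purine at minus three. Third, add about 15 nucleotides between the starts. Five histidine codons will serve, and you can try this without any of the gene's downstream coding region. Fourth, add one base to shift the frame. Here, nine plus 15 plus one gives 25, and the total must never be divisible by three. Fifth, inspect the junction for new start codons and for decoy-frame stops ahead of the reporter, which could permit reinitiation.

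Now test it beside frameshift-only, context-only and spacer-only versions, under mock and chitin treatment, with in-frame counterparts as positive controls. Protein should rise while mRNA does not. Measure background by immunoblot or luciferase as well as microscopy. Agroinfiltration may itself trigger immunity, so judge tightness in stable lines. If you get leak or weak induction, change the spacer three bases at a time and adjust the context.

Treat 15 as a starting point, because the evidence is largely qualitative and comes from one leader of unknown mechanism. Leaders governed by upstream open reading frames or downstream hairpins may behave differently, and if yours depends on such elements, preserve them.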